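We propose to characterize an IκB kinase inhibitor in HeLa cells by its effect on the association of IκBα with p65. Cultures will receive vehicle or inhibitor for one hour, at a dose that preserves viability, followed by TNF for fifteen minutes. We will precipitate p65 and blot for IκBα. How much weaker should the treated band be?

Reviewer's comment: Toxicity, the customary objection, is covered by your choice of dose. However, the comparator is itself responding to a signal. Where signaling destroys an interaction, the uninhibited sample loses it, and an effective drug rescues it.

TNF triggers IκBα degradation, so your treated band should be stronger. Scoring for weakening would fail a good compound. Nor does the pattern require degradation of this kind: in KSR1-overexpressing fibroblasts, EGF releases calmodulin from KSR1, and CGS9343B blocks release while leaving basal binding intact, so the antagonist yields more complex in the final precipitate.

Please begin with TNF alone at 0, 5, 15 and 30 minutes, and select the point of greatest loss. Then add unstimulated vehicle and inhibitor arms, and repeat all four conditions three times. Normalize IκBα to precipitated p65, blot the inputs too, and define efficacy as the fraction of the TNF-induced loss that is prevented.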